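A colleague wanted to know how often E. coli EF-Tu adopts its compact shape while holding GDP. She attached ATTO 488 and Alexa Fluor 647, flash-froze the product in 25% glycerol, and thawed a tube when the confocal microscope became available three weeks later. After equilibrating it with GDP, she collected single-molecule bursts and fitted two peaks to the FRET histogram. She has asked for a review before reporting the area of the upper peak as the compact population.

Reporting that area now could credit EF-Tu with compact molecules that storage produced. Freezing and thawing this labeled protein sometimes creates a population at efficiency 0.9–1, despite glycerol and rapid cooling. A true compact peak near 0.8 can merge with it, so a good fit proves little. With artifact fraction f, a true fraction p reads as f + (1 − f)p. For illustration, 10% artifact makes 10% compact look like 19%.

She should label new protein, keep it dark on ice, and measure promptly. She should incubate 0.5–1 µM protein with 10 mM GDP for two hours at 37 °C, then dilute to 50–100 pM in buffer containing 1 mM GDP and 0.1 mg/mL BSA. A parallel sample with a nonhydrolyzable GTP analog should shift toward compact.

Her existing data are usable only if their fraction above 0.9, among doubly labeled molecules, matches fresh replicates within their scatter. Deleting those bursts would discard real compact molecules too. Nobody has established how often the artifact occurs, so every further tube needs its own check.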